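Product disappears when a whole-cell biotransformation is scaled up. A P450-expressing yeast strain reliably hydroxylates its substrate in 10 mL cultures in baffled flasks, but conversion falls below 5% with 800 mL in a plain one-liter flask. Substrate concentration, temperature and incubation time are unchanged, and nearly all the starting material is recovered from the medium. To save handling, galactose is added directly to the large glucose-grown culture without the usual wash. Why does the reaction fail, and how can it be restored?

Most likely the P450 is never induced, because residual glucose represses GAL promoters even when galactose is present. Poor aeration probably compounds this: the reaction consumes oxygen, and 800 mL in a plain one-liter flask gets very little. Fix both together.

1. Restore the wash and resuspend in medium with 2% galactose, matching the cell density and induction time of the small cultures. To avoid washing, grow in 2% raffinose, which doesn't repress the promoter, and add galactose directly.
2. Split the culture into baffled flasks filled to 10 to 20%, such as 400 mL in each of two two-liter flasks, at 200 to 250 rpm with breathable closures.

To tell the causes apart, test the large culture with a glucose strip, then move two 10 mL samples into small baffled flasks, one unchanged and one washed into fresh galactose medium with substrate. Run the usual small culture alongside. If only the washed sample recovers, the medium is responsible, most likely through glucose. If both recover, aeration was probably the main limit, although better aeration also speeds glucose exhaustion. If neither does, check for plasmid loss on selective and nonselective plates and restart from a fresh colony.

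Should conversion still lag, use parallel small flasks or a stirred fermenter held above 30% dissolved oxygen. The recovered substrate can be reused after a purity check.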